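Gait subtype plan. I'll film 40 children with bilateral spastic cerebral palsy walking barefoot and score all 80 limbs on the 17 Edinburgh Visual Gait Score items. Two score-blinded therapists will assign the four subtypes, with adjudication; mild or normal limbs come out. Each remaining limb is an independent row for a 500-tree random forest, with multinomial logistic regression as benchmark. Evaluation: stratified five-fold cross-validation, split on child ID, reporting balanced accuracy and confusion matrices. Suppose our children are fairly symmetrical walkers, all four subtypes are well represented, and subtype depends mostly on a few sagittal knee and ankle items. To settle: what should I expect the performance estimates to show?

In symmetrical walkers, the left and right limbs will often have nearly the same scores and subtype. That would inflate performance if one limb were used for training and its partner for testing. Splitting on child ID prevents this, so every prediction is for a child the model has never seen. The resemblance only means that the information is closer to 40 cases than 80, which affects precision and is handled by bootstrapping children for the intervals.

The sagittal knee and ankle items capture the same features that the therapists use to assign subtypes, so there is a strong, simple signal, and each training set should contain examples of all four classes. Individual folds will vary because each tests only about eight children or fewer, making the pooled confusion matrix the one to read.

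I expect balanced accuracy well above the 25% chance level, with logistic regression probably close to the forest and most errors between neighbouring patterns. That will be a fair estimate of performance in new children like ours.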